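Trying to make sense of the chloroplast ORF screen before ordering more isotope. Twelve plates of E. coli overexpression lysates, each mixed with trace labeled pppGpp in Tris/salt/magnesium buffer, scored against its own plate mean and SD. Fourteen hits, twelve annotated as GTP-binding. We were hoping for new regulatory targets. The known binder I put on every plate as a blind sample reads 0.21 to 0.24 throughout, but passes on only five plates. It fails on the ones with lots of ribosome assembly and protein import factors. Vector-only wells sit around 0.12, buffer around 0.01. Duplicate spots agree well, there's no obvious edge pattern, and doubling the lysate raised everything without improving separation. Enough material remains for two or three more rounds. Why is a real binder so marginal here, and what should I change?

Your binder is marginal mainly because GTP-binding proteins skew the scoring. Its signal is steady, but ribosome assembly and import factors include many GTPases, which bind pppGpp and raise their plate's mean and SD. Host GTP-binding proteins probably also supply much of the 0.12 background, which would explain why more lysate didn't help. Rescreening with unlabeled GTP should suppress both and may uncover selective binders now below your cutoff.

I'd make these changes in order:

1. Rescore the existing data before ordering isotope. Subtract each plate's vector-only value, or its median where binders are a minority, and estimate noise from vector wells and clear nonbinders across plates. Choose a cutoff that recovers your control on all twelve while excluding the vector wells. New candidates may already be sitting around 0.20.
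2. Run a small competition pilot with vector, the known binder and two GTPase hits at 0, 0.03, 0.1, 0.3 and 1 mM unlabeled GTP. Premix it with the probe and add equimolar extra magnesium. Use the original lysate amount, and pick the lowest dose that suppresses background and GTPases while sparing your control. I'd expect about 0.1 mM.
3. In that pilot, check the probe by TLC after incubation with lysate, since GppA and GTPases can convert it to ppGpp. If much is lost, use a shorter, colder incubation.
4. Spend one full round with GTP on all twelve plates, since retesting only hits can't recover what you missed. Include at least four vector wells per plate and spread the GTPases across plates if you can. Score it separately and advance hits from either screen, because real regulatory targets that share a site with GTP may drop out. Check raw fractions too, as a narrower spread alone raises Z.
5. Save the remainder for retesting candidates against 100 µM unlabeled pppGpp versus GTP, then confirm the selective ones with purified protein.

If GTP doesn't improve separation, purify your best candidates on a small scale to remove host binders and nucleotides. For expected targets that stay negative, check soluble expression and whether the construct retains a transit peptide, which often hurts solubility in E. coli.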